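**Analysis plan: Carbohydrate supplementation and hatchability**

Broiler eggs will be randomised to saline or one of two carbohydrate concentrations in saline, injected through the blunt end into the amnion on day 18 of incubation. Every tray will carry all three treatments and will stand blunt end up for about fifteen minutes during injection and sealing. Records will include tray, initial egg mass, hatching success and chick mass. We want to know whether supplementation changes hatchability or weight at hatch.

**Handling considerations.** Time spent upright is a concern when DMSO is placed in the air sac at around day 4. The small embryo then floats just beneath the solvent, which is the suspected reason for reported deaths and for laying each egg down immediately. Here, nearly full-grown embryos receive an aqueous solution in the amnion. No concentrated solvent is present, so injection will proceed by the tray as usual, without adjustment or exclusion for standing time.

**Primary analysis.** Hatching will be analysed by logistic regression, with treatment as the predictor and tray as a blocking factor. All randomised eggs will count in the denominator. We will report hatch percentages and each supplement's odds ratio against saline, with 95% confidence intervals.

**Secondary analysis.** Chick mass will be analysed with a linear model containing treatment, tray and initial egg mass. Because only hatched chicks can be weighed, these estimates will appear alongside hatchability. Holm's correction will cover the two saline comparisons for each outcome, and differences will be interpreted as effects of supplementation.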